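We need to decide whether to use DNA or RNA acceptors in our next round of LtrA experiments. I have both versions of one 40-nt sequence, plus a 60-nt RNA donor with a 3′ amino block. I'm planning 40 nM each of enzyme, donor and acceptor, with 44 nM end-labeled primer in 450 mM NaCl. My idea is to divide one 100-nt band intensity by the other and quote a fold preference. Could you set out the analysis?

Before taking a ratio, find out whether those bands represent the acceptors. With either DNA or RNA acceptors under your conditions, LtrA also switches to the ends or interiors of other donors, regardless of the amino block. The products span 90–110 nt and overlap yours. We know this from cloned sequences, but there is no dependable figure for how much they contribute. They could hide or distort a preference.

1. Prepare three reactions from one mix, adding DNA acceptor, RNA acceptor or buffer alone. Incubate them equally and load them on the same gel. The third is what tells you whether intensities can be trusted.

2. Quantify the region around 100 nt in each lane and divide by that lane's total extended primer.

3. Inspect the buffer-only reaction. If it has negligible signal in this region compared with both other lanes, take your DNA-to-RNA ratio as intended.

4. If it has appreciable signal, excise the DNA-acceptor and RNA-acceptor bands separately. Amplify, clone and sequence each, since their compositions need not match.

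5. Compare the reads with the primer, the acceptor and the complete donor sequence, looking for internal landing sites too. You should be able to trace every segment and classify junctions as donor-to-acceptor or donor-to-donor. Give credit only to reads containing the acceptor.

6. For each band, try multiplying the value from step 2 by its fraction of reads with a donor-to-acceptor junction, then take the ratio. This adjustment has not been validated, and amplification or cloning could push either estimate up or down. Show the raw values too.

If there is background and sequencing isn't practical, give each intensity as an upper bound. Dividing one upper bound by another sets no limit on the true ratio, so in that case don't quote a fold preference or choose an acceptor on that basis.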